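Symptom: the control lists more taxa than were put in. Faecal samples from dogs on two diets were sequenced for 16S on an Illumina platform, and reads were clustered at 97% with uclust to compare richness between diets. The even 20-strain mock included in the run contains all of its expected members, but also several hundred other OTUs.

Most people raise the abundance cutoff until twenty remain. Avoid this, because abundant mock strains survive thresholds that remove real, rare gut bacteria. Drop OTUs with one or two reads, then those under 0.005% of all reads, and inspect what the faecal samples lose at neighbouring cutoffs. If the mock remains several-fold too rich, examine its extras. Mosaics of reference sequences indicate missed chimeras, and matches to other libraries suggest contamination. Address any contamination and reprocess every sample with UPARSE, mothur or a denoiser, which usually leave far fewer spurious OTUs than uclust.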